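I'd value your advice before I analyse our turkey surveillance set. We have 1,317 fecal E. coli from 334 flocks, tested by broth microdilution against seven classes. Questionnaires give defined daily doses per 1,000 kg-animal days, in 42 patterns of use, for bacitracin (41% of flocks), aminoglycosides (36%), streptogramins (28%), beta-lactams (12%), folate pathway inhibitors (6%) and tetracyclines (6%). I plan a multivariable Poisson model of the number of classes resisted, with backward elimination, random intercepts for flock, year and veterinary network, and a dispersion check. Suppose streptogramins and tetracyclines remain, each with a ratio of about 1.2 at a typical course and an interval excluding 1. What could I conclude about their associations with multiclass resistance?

Poisson regression was built for unbounded counts of independent events, whereas your count stops at seven and resistance genes often travel together. The ceiling tends to reduce variance and linkage tends to increase it. Neither by itself invalidates a ratio of means, and the ceiling would only matter much if many isolates were near seven. Your dispersion check addresses the variance, and the flock intercept handles having about four related isolates per flock.

The method also relies on enough independent information for each exposure. Streptogramins were used in about 94 flocks, but tetracyclines in only about 20, and backward elimination tends to inflate retained estimates and narrow their intervals. That could matter for a tetracycline interval that barely clears 1, so compare it with the full model. With only six candidate classes and 334 flocks, wholesale distortion is unlikely.

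The count also treats classes as interchangeable. If isolates average roughly two resistances, a ratio of 1.2 adds about 0.4 of a class, some of which could simply be tetracycline resistance following tetracycline use. Recounting without that class would show how far the association extends. E. coli is intrinsically insensitive to streptogramins, so their association would have to be indirect, through altered gut flora or accompanying management, but it would still be an association.

You could conclude that a typical course of either class is associated with resistance to about 20% more classes per isolate, conditional on the other retained exposures and your random effects. The tetracycline estimate rests on fewer flocks and deserves more caution. Report these as ratios of the mean number of classes resisted. They do not give the increase in the probability of resistance to three or more classes, or establish that either drug caused the difference.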